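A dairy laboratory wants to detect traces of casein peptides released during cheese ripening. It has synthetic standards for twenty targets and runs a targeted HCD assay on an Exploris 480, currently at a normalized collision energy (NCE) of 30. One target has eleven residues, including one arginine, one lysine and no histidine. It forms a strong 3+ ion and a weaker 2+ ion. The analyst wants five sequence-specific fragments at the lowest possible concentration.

**1. Where would you expect each ion to perform best?**

Compare its charge with the number of Arg, Lys and His residues, leaving out the N-terminal amine. The count here is two. The 2+ ion does not exceed it, so start around 26 to 30. The 3+ ion is overcharged, so start in the mid-teens, about half the default. Its third proton has no basic side chain to hold it and probably helps the backbone break easily. Neighboring charge states can thus lie ten units apart, although that figure rests on little evidence and needs checking for each peptide.

**2. Does needing five fragments make the low twenties a safer guess?**

No. An overcharged ion can yield several abundant, specific fragments in the mid-teens, so even the fifth strongest can peak there. Adding energy to use up the remaining precursor can destroy the long fragments that identify the peptide.

**3. How should the analyst establish the final settings?**

Begin with the overcharged targets, which are likeliest to benefit, but test the others too.

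- Infuse the standards in mixtures whose precursors do not share isolation windows.
- For each charge state, cover NCE 4 to 42 in steps of 2, acquiring five scans per setting in random order. Starting at 20 could miss the peak.
- Discard precursor-derived ions and fragments shorter than three residues.
- Average the replicates and rank the fragments at each energy. Select the energy giving the greatest absolute intensity at rank five.
- Verify that this intensity declines on either side, and divide it by the rank-five intensity at NCE 30. A ratio of at least 1.5, with p below 0.05 in a one-sided Welch's test, marks a clear benefit.
- Confirm the dominant charge state by LC-MS and collect reference spectra at the selected energy.

Repeat the measurement if the assay moves to another instrument.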